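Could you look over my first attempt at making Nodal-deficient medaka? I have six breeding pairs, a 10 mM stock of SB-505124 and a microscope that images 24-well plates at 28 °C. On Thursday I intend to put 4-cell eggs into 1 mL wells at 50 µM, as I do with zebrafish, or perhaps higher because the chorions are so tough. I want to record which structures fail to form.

Change the start time above all, because medaka dosed during cleavage can be expected to disintegrate. Let Thursday's eggs develop without drug until stages 10–11, about 6–8 hours after fertilization, and inspect each one, setting aside any that are not yet blastulae. Add 0.75 µL of stock per well and leave it there. That gives 7.5 µM, enough even with chorions on. Look for absent somites, severe central nervous system abnormalities and often cyclopia by late segmentation. This condition comes from one laboratory, so first try one clutch, including solvent controls.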